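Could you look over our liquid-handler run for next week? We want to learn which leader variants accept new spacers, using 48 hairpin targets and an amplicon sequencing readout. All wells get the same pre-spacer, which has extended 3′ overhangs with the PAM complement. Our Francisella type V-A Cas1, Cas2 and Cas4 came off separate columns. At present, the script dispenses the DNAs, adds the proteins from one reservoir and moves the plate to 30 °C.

Give Cas4 its own reservoir and its own incubation before any Cas1 reaches the pre-spacer. Cas1 can silence separately purified Cas4, so your current script could leave the overhangs untrimmed and make every leader look inactive.

1. Off the robot, titrate Cas4 over time and select conditions that shorten the DNA while preserving it.
2. Treat 10 nM pre-spacer in buffer containing 10 mM MgCl₂ and 1 mM DTT, beginning with 5 µM Cas4 for 30 minutes at 18 °C.
3. Dispense 1 µM Cas1, 5–10 µM Cas2 and 150 nM target, as final concentrations. Keep the delay equal across wells, since Cas4 goes on digesting.
4. After 30 minutes at 30 °C, add EDTA and proteinase K, then clean up for sequencing.

The basis for staging is qualitative gel work, so pilot it on the native leader against single-addition, no-Cas4 and pre-trimmed controls. Read PAM removal and orientation from your junctions, since pretreatment does not guarantee either. If the deck allows only one addition, use a co-expressed, co-purified complex.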